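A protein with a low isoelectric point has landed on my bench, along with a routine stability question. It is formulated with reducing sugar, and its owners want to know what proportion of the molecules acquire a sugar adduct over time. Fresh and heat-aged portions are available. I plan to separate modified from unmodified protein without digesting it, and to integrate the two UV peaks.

The usual choice is a boronate column loaded in 250 mM ammonium acetate, often with magnesium, but this can exaggerate glycation of an acidic protein. The salt is meant to overcome repulsion between negative protein and negative ligand. That repulsion may be what keeps unmodified molecules from adsorbing, although the explanation is untested.

My order of work will be as follows.

1. I remove free sugar and other UV-absorbing material from both portions by size exclusion.
2. I prepare 100 mM ammonium acetate, set to pH 8.6 with NaOH, with no further salts. For elution I include 400 mM sorbitol.
3. With a TSKgel Boronate-5PW (7.5 × 75 mm), I set 40 °C and 0.8 mL/min. Each cycle has 6 minutes of loading buffer, 10 of eluent and 5 of 100 mM acetic acid before I equilibrate again.
4. I run both portions in replicate across a range of ammonium acetate concentrations. This matters most, because it reveals my own salt bias. I follow the fresh portion's binding downward and stop before the replicates become erratic.
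5. I increase sorbitol until the bound area is constant. A weak eluent would hide some glycated protein.
6. I compute B / (B + F), where B and F are the blank-corrected bound and flow-through areas at 280 nm. I label it apparent glycation and list fresh and aged values together.
7. I examine both peaks by intact mass. Low salt should still capture most molecules carrying glucose (+162 Da each), and I raise it only if many escape. I also search the bound peak for sugar-free products of aging, such as a −18 Da form, which the fresh control cannot account for.

If the protein is alkali-sensitive and I need its activity, I acidify fractions with acetic acid on collection. The numbers are provisional, coming from one enzyme and one column type. Any additive, including Tris, has to be tested against the fresh portion.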